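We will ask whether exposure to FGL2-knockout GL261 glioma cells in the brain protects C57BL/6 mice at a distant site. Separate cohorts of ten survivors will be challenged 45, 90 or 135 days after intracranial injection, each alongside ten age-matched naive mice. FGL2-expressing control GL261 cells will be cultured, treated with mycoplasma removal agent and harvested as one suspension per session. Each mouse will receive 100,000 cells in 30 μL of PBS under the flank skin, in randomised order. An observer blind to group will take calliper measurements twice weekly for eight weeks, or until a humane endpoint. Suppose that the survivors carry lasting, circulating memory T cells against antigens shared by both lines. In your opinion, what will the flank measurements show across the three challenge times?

My first thought is that an empty flank could mean either immune rejection or cells damaged by culture, mycoplasma treatment or waiting in PBS. However, each session's suspension also goes into ten naive mice in randomised order, so damaged cells would fail in both groups and could not mimic selective protection. The treatment is also normally well tolerated. A dose of 100,000 cells without matrix is modest for flank GL261, so I would allow for slow onset and some failed takes, but eight weeks should be enough to reveal growth.

I also wonder whether memory raised in the brain will reach the skin and persist. The memory cells are stipulated to be circulating and lasting, and they recognise shared antigens. FGL2 from the challenge cells would have to suppress an established recall response, which seems unlikely for such a small inoculum.

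I therefore expect most naive mice to develop progressively growing tumours over several weeks, while most or all survivors show no measurable tumour or only a small nodule that regresses. The separation should be similar at 45, 90 and 135 days, indicating durable protection at a distant site.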